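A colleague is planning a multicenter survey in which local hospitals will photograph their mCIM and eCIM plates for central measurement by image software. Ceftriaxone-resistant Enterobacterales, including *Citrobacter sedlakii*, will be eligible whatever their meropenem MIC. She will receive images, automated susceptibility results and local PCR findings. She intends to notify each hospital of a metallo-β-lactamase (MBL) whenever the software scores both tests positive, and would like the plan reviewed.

The plan needs a confirmation stage before notification. Meropenem-susceptible *C. sedlakii* with extra SED-1 gene copies can be positive in both tests without an MBL. The misleading zones are really on the plate, so central imaging will reproduce the error. How far it extends to other strains or enzymes is unclear.

I recommend the following for every double positive with no identified MBL gene.

1. Notify the hospital that the class is unconfirmed and that precautions should continue.

2. Review PCR and the carbapenem and ceftazidime-avibactam MICs, but never dismiss an MBL on those grounds. Genuine producers can test susceptible to both, and Xpert Carba-R can overlook IMP-27.

3. In parallel, have the site redo the mCIM with imipenem and imipenem-relebactam disks in separate tubes. Each takes a 1 µL loopful in 2 mL broth for four hours at 35°C. Photograph KPC, NDM and carbapenemase-negative controls too, because the software has no established cutoff to apply.

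4. Read even incomplete recovery, from no zone to around 15 mm, as evidence for a serine enzyme. This does not exclude KPC or similar carbapenemases, and performance on low-MIC MBL producers remains to be established.

5. Sequence isolates with no recovery, equivocal recovery or an otherwise unresolved enzyme, searching for both carbapenemase classes.

She may ask why the false result occurs. The mCIM part is understood: with so heavy an inoculum, weak serine activity is enough to deplete the disk. SED-1 is the likely source, although that is unconfirmed. The eCIM part is unsettled. EDTA could suppress the test isolate or make the indicator *E. coli* more sensitive, and recovery with relebactam demonstrates neither. The workup is the same under either explanation.

She should proceed with this stage added, report sequence-confirmed MBLs regardless of MIC, and otherwise keep precautions until follow-up argues against an MBL and excludes serine carbapenemases.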